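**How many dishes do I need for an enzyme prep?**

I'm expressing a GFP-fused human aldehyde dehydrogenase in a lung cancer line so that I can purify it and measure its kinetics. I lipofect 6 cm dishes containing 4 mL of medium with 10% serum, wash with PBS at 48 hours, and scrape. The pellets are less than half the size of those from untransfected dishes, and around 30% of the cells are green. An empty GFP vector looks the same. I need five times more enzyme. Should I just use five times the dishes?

**Best answer**

You may need far fewer than that. Small pellets with both plasmids suggest that lipofection is killing cells, which your PBS wash then removes. Such death is often largely apoptotic, and serum won't necessarily stop it. A pan-caspase inhibitor, given beforehand and left in, can keep many of those cells alive and make a larger proportion of the culture express. Multiplying dishes improves neither.

Here is what I would do.

1. Get Q-VD-OPh and make it up at 50 mM in DMSO. Z-VAD-FMK is another option.
2. Pipette 8 µL into the 4 mL of growth medium. That comes from (0.1 mM × 4,000 µL) / 50 mM and gives you 100 µM.
3. After 20 minutes, drip on your usual complexes.
4. Don't take the drug off before you harvest at 48 hours. If you normally change the medium after a few hours, put it in the new medium too. For a later harvest, you can wash twice at 48 hours and carry on without it.

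Try it in small wells first, scaling the volumes down. The supporting evidence doesn't extend beyond a couple of human cancer lines and Lipofectamine 2000, and 100 µM isn't a known optimum. You'll want triplicates of that dose, 30 µM, 10 µM and DMSO alone, with the solvent equalized, plus cells you haven't transfected.

Save the supernatant from each trial well and mix it back with the trypsinized cells before measuring viability by dye exclusion. The number to compare is all cells × proportion viable × proportion of viable cells that are green. Go with the least inhibitor that maximizes it. A drop in sub-G1 cells tells you apoptosis really was blocked.

Finally, purify from one treated dish and divide the activity you need by the activity you recover. That gives your dish count, which you can't safely infer from green cells alone.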